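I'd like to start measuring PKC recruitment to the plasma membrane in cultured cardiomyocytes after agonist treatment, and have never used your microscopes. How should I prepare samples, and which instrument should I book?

Book a confocal with a 37°C chamber, preferably a spinning disk, and image a fluorescent PKC fusion live, since recruitment can peak and reverse within a minute or two. TIRF is more sensitive for flat, well-attached neonatal cells, but misses most T-tubules in adult ones. Ask for training at your first booking, and bring spare dishes.

1. Plate on laminin-coated, number 1.5 glass-bottom dishes.
2. Express your GFP-tagged isoform by adenovirus for 24 to 48 hours. Choose dim cells, as overexpression blunts the response.
3. Image in HEPES-buffered Tyrode's solution with calcium, adding a far-red membrane dye to mark the edge. If beating interferes, use para-aminoblebbistatin, since ordinary blebbistatin is phototoxic in blue light.
4. With a 60x objective, low laser power and focus lock, record a minute of baseline, then a frame every 2 to 5 seconds for 10 minutes. Add agonist gently as a warm 2x solution.
5. Include vehicle, and finish with 100 to 200 nM PMA as a positive control for conventional and novel isoforms.
6. Measure the membrane to cytosol ratio relative to baseline across at least three cell preparations.

For endogenous PKC, fix at 0, 0.5, 2, 5 and 15 minutes in 4% PFA, stain with a knockout-validated isoform antibody, and use a point-scanning confocal. Fixation and permeabilization can skew the ratio by removing cytosolic or membrane-bound protein. This doesn't affect every protein, so first compare your GFP fusion live and after the same processing.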